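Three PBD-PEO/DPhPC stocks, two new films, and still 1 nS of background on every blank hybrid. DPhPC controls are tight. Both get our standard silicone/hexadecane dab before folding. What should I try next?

Leave out the silicone. Hybrids of DPhPC and short PBD-PEO can leak with silicone/hexadecane yet seal with hexadecane alone. Plain DPhPC works with either, so your tight controls don't clear the dab, and every new stock and film has met the same oil. It stays in the rim supporting the membrane, where it may disturb the seal or polymer packing. The mechanism is uncertain and not every polymer or blend ratio need respond alike, so check with yours.

Use a fresh film and a well-cleaned chamber, since silicone is hard to remove. Apply 1 to 2 µL of 1% hexadecane in pentane per side, let it dry for five minutes and fold from an existing stock. Compare three membranes with three made using your usual dab on a separate film, at the same voltage, running the silicone ones last. A good blank should be below about 20 pS, or 2 pA at 100 mV. If only the silicone hybrids leak, switch to hexadecane alone for your DPhPC controls too.

If the leak persists, work through these in order:

1. The polymer lot may be contaminated or degraded, particularly if all three stocks came from one bottle. Run 0, 10, 25 and 50% polymer by mass. A leak that rises with polymer content, even without silicone, justifies trying another lot. Store it cold and dark under argon, because PBD oxidises.
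2. The components may be poorly mixed or incompletely dissolved. Combine them in chloroform, dry thoroughly and redissolve at about 5 mg/mL in pentane, checking that the solution is clear. If pure polymer seals but the blends leak, mixing is the likelier problem.
3. The monolayers may be incomplete, as polymer can spread more slowly than lipid. Wait ten minutes after spreading and raise the levels slowly. Suspect this if refolding or adding a little more material reduces the leak.

Record capacitance and a sweep from −100 to +100 mV each time. A smooth, linear leak that changes on refolding favours the rim, whereas discrete steps suggest membrane defects or contaminating pores. If the steps are uniform, check for protein on any syringe used only for hybrids.

If 1% hexadecane won't support a membrane, raise it to 5% or try squalene. Failing that, use a smaller aperture and the highest polymer fraction that stays tight.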